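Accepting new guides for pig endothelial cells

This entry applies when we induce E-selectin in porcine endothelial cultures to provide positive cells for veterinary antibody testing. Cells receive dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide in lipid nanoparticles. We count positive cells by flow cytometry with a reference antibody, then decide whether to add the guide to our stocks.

1. Titrate MPH by itself, holding the other RNAs constant. Equal masses can activate a promoter without targeting, letting inactive guides pass.
2. Begin near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide). Span 0.1 to 100 ng MPH per 100 ng guide, plus zero, because this ratio is unproven in pig cells.
3. Include a scrambled MS2-loop guide at every level, since untreated cells cannot expose MPH background.
4. Adopt the lowest level that nearly maximises targeting minus scrambled percentage positive, with scrambled near untreated, so that acceptance reflects the guide.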